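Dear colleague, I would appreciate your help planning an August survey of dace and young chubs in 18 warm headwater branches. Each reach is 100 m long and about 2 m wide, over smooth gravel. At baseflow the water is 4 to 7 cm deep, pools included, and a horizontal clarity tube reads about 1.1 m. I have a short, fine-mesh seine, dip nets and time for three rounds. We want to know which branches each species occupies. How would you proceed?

Your depth of 4 to 7 cm, even in the pools, settles the choice, because there is nowhere to submerge a mask. In deeper streams with your clarity, I would recommend snorkeling, which often finds open-water minnows that a small seine misses. Its detection improves with depth up to roughly 0.4 m. Your branches are too shallow for it, so use your nets as planned.

Work upstream through each reach in daylight, making short hauls with the lead line tight to the gravel. Use dip nets along the edges and wherever the seine will not fit. Keep effort consistent, identify the catch and release it promptly.

Finish all three rounds during baseflow, noting clarity, depth, velocity and temperature each time. Then fit an occupancy model in which detection depends on species and those measurements.

For per-visit detection p, three independent rounds miss an occupied branch with probability (1 − p)³, which would be about 22% if p were 0.4. Look at the uncertainty around each estimate, and add a round if either species could easily have been overlooked.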